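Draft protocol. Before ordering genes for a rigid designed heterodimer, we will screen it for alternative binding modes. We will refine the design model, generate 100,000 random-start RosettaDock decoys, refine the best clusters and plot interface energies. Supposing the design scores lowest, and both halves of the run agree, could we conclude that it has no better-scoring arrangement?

Comments. The intended answer is supplied, but alternatives have to turn up by chance. Searches that stay near their starts leave such a contest lopsided, and two samples can agree because they share the same gaps.

Your design starts in its own funnel, so this screen errs towards approval, and you could order a pair that scores better bound another way. Random starts can miss deeper funnels even at this scale, and neither cluster refinement nor matching halves excludes them. Amend as follows.

1. Run four independent, three-temperature replica-exchange searches at low resolution, for five million steps each.
2. Confirm repeated binding and unbinding, and agreement between searches.
3. Drop the hottest level and interchain scores above +10, and refine all remaining poses like the design.
4. Accept provisionally only if the converged search leaves the designed basin clearly lowest.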